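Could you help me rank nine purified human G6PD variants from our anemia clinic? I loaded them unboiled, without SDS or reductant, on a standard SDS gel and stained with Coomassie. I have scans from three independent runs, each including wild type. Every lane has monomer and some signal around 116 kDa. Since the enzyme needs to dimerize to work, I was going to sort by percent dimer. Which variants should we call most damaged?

Split the 116 kDa signal into top, middle and bottom bands, and count excess top band as damage. Healthy G6PD mostly comes apart on this gel, leaving roughly 70% monomer. Variants with impaired structural NADP+ binding can persist as a slow, dysfunctional dimer, so your sort could make the worst look best.

1. Box those three bands and the monomer, and subtract background.
2. Divide each intensity by the sum of all four in its lane.
3. Compare each fraction with your own wild type across the runs, using one-way ANOVA and Dunnett's test.
4. Flag variants with more top dimer and less monomer. Put those with the most top dimer at the damaged end, provisionally, because evidence for a graded relationship is thin.
5. Leave normal-looking variants tied until you have specific activity and thermostability, since milder defects often escape this gel.

Results from other labs are mixed, so check the reading on your proteins. The mobility difference should vanish after full denaturation, and flagged variants should show low activity and loss of tetramer by size-exclusion chromatography.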